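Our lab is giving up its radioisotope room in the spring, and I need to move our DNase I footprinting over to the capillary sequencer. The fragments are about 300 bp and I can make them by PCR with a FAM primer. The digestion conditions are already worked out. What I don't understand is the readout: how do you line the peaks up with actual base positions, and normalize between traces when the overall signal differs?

Add a size standard such as LIZ 500 to every sample to align the traces. Its sizes can be a few bases off your true positions, so also run dideoxy sequencing reactions with the same FAM primer and unlabeled terminators, each with that standard. A Maxam-Gilbert G+A ladder of your labeled fragment also works, allowing for its small mobility offset.

To normalize, export peak areas from Peak Scanner or GeneMapper and divide each by the summed area of reference peaks on both sides of the footprint, excluding the full-length and hypersensitive peaks. Then plot the ratio of protein to no-protein values at each position. Protection appears as a run well below one, reproducible across about three replicates.

Desalt samples consistently, because salt suppresses injection, and dilute and rerun any with saturated peaks in your region.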